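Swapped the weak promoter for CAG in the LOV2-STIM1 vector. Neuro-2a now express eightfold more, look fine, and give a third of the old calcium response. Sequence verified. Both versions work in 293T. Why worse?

Most likely you now have too much actuator for the cells' own Orai, and responses can fall with expression instead of levelling off. The mechanism is uncertain. LOV2 caging is leaky, so eightfold more protein means more active STIM1 in the dark. That can raise resting calcium and drive Orai inactivation or adaptation, shrinking the light response in cells that look healthy. Excess actuator may also interfere with scarce channels. The 293T cells may have more Orai available or handle the load better.

I'd compare both versions with untransfected Neuro-2a and plot each cell's baseline and response against expression, including barely positive cells and nonresponders. If dim CAG cells respond best, dose is the problem. These checks help separate the causes:

1. Dark activity has raised the baseline. Look for resting calcium that falls with EGTA or after pretreatment with 10 µM BTP2. Compare raw baselines and peaks too, since a high starting signal shrinks ΔF/F even with an unchanged peak. The fix is less expression.

2. The cells have turned down calcium entry. Apply 1 µM thapsigargin in calcium-free buffer, then restore 2 mM calcium. Weak entry only in CAG cells supports this, and calls for lower or briefer expression.

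3. Stray light is preactivating the larger pool. Keep plates wrapped, handle them under red light, and use a red or far-red indicator compatible with your tag, since Fluo-4 and GCaMP excitation activates LOV2. Recovery under these conditions points to handling.

The simplest solution is to return to the weak promoter. If you need CAG in transient transfections, try a third, a tenth and a thirtieth of the plasmid, keeping total DNA constant with empty vector, and record at 24 hours. For stable lines, sort dim cells or use a doxycycline-inducible promoter.

Unless endogenous Orai is your subject, you can also try modest Orai1 coexpression, ideally from the same transcript. Channel supply then rises with the actuator, which can make responses largely independent of expression. Check that bright cells recover and resting calcium stays low. If the aim was a bigger response, optimise the light dose with the old vector first.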